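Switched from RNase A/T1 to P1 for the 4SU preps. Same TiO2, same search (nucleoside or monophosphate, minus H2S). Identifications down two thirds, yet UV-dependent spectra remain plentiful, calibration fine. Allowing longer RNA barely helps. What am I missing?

You're probably missing the single nucleotide with two phosphates, minus H2S (C9H12N2O11P2, +385.9916 Da). Although P1 leaves 5′ monophosphates, this adduct can dominate after TiO2, possibly through dinucleotide breakdown. Extra length won't cover it. Search again with it included, allowing fragment phosphate losses, and turn off any A/T1 cleavage rules.

A phosphopeptide carrying the monophosphate weighs the same, so look for fragments showing unphosphorylated Ser, Thr and Tyr. True diphosphate matches should also survive lambda phosphatase, which acts poorly on nucleotides.

If identifications stay low, run an open search on one file and compare mass shifts against the no-UV control. Add the dominant UV-dependent shifts and their fragment losses, checking sulfur retention, water loss and metal adducts, especially with zinc in the P1 buffer.

If those spectra lack peptide fragment ladders, they're probably RNA photoproducts. P1's free nucleotides also compete for TiO2, so add a C18 cleanup before enrichment. Failing that, split one prep between P1 and A/T1 and keep the winner.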